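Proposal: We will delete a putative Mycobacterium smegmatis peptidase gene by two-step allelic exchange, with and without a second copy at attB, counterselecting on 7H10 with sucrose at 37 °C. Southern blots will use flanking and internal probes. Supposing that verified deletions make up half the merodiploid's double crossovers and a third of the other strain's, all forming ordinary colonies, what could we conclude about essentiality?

Review: This design judges viability by which mutants can be isolated. Isolation demands more than growth, since a mutant must also arise, compete with its siblings and survive counterselection. A healthy null can therefore go missing, and a gene deleted only in a merodiploid can be wrongly called essential.

That error, however, needs an argument from missing mutants. In your supposed outcome, a third of the double crossovers carry the deletion with no second copy to support them, and the internal probe excludes an intact gene elsewhere. You would have the living null in hand. Conclude that the gene is dispensable on this medium at 37 °C, and proceed as written.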